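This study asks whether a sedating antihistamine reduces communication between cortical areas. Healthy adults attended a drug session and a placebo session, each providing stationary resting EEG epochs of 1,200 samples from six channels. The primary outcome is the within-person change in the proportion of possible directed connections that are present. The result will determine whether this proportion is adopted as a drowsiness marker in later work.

Rationale. Connection counts will be validated before sessions are compared. A few nonlinear couplings can inflate a linear network with widespread false edges that survive phase-shuffled surrogate testing. A drug that merely altered the form of those couplings could thus appear to change connectivity everywhere.

Linear network. We will fit multivariate autoregressive models, selecting order by the Bayesian information criterion. Coefficients A_m and sampling rate fs give A(f) = I − Σ_m A_m exp(−2πifm/fs). Partial directed coherence (PDC) from j to i equals |A_ij(f)|²/Σ_k|A_kj(f)|². Each edge will be tested against 200 phase-randomised surrogates.

Nonlinear network. The same epochs will undergo partial mutual information on mixed embedding (PMIME), with lags spanning all plausible delays. For each target, lagged variables will enter one at a time by greatest conditional mutual information (MI) with its future, using nearest-neighbour estimates, until no significant gain remains. An edge is present when MI(future; driver's selected lags | other selected lags)/MI(future; all selected lags) exceeds zero.

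Decision rule. Density and edge agreement will be examined with session labels masked. A much denser, strongly conflicting PDC network will be considered unreliable in its entirety, and PMIME will be preferred if nonlinearity is the likely cause. However, EEG coupling may be frequency-specific, in which case PMIME can fail and disagreement is not diagnostic. PDC will be retained for linear, band-limited coupling, acknowledging that low-frequency links may be missed. If coupling appears both nonlinear and frequency-specific, the outcome will be reported as unresolved.

Validation. Support for this procedure is narrow, differs across laboratories and supplies no density cutoff. Real networks can also be dense. We will therefore simulate about 100 realisations each of known linear, quadratic and band-limited networks, matched to our epochs in length and spectra, and record detection rates for all 30 edges. The drug comparison will use one measure for both sessions, and will proceed only if it recovers true edges while detecting absent ones at about the significance level or below.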